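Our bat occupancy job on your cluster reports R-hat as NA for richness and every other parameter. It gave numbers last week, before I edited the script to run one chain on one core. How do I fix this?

The switch to one chain is almost certainly the cause. The standard R-hat compares variation between chains with variation within them, so it needs at least two, and NA says nothing about whether your model converged.

1. Set the number of chains back to three. If you use jagsUI, that is n.chains = 3, with parallel = TRUE and n.cores = 3.
2. Request three cores on one node. Under Slurm, use --nodes=1, --ntasks=1 and --cpus-per-task=3, and allow roughly three times the memory of the single chain.
3. Supply three sets of initial values, or a function that generates them, so the chains start in different places.
4. Run a few hundred iterations to confirm that R-hat returns numbers, then submit the full job.

If you need to stay on one core, run three chains with parallel = FALSE, which takes about three times as long. If the finished run was expensive, you can keep it, run two more with identical settings and different seeds, and combine them using coda's mcmc.list before calling gelman.diag with multivariate = FALSE. Meanwhile, rhat in the posterior package gives a provisional check by splitting your single chain in half.

Should richness alone still show NA afterwards, check whether every draw has the same value, which also leaves R-hat undefined.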